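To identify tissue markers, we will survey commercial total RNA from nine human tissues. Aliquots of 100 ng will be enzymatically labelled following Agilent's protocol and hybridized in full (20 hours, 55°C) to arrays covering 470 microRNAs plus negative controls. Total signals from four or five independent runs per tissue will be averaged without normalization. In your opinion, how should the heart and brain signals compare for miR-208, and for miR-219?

miR-208 should be clearly higher in heart, with brain at or near background. miR-219 should show the reverse, with a clear brain signal and little or none in heart.

This follows from where they are made. miR-208 is encoded in an intron of the cardiac alpha-myosin heavy chain gene, while miR-219 is enriched in the nervous system, particularly in oligodendrocytes.

Could enzymatic labelling miss either one? Ligation efficiency does vary with RNA sequence and structure, but each microRNA has essentially the same sequence in both tissues. Poor labelling would therefore lower its signal in both without reversing their order. Hiding the contrast would take almost complete failure, which is unlikely because Agilent's protocol uses heat and DMSO to loosen structure before adding dye to the free 3′ end.

Equal RNA inputs, hybridization of the whole reaction and four or five runs should keep technical variation well below differences this large, even without normalization. Expect miR-208 to emerge as a heart marker and miR-219 as a brain marker.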